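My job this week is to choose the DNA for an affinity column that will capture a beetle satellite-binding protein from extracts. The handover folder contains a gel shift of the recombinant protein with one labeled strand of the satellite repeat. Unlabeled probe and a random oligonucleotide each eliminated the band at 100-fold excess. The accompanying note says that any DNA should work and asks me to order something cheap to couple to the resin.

The column must hold this protein through washing, so I need to know what it binds tightly. That gel can't tell me. With limiting protein and saturating probe, a competitor that binds ten times more weakly still removes about nine tenths of the signal at 100-fold excess. Nobody tested the opposite strand, either, and it could be much better bait.

My first order will therefore be a small biotinylated panel containing each repeat strand alone, the duplex, and scrambles matched for length and composition. I'll include several repeat counts at constant length, since a lone copy might bind poorly.

I'll load these at equal, low density for surface plasmon resonance, run a blank, and double the protein from 50 to 800 nM, moving the range to bracket each dissociation constant (Kd). Fitting equilibrium response against protein concentration P with R = Rmax × P/(Kd + P) will rank the candidates. The fusion tag alone must show no binding.

The tightest binder goes on a trial column. Choosing by price makes sense only if the apparent affinities prove similar.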